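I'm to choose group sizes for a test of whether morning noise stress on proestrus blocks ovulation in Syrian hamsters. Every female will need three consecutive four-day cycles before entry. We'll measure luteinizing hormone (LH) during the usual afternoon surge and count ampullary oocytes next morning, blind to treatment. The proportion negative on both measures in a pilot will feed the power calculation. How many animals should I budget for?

Most people would worry about stressing on the wrong cycle day, but three regular cycles beforehand should take care of that.

What bothers me is that both measurements catch something temporary, at hours chosen for undisturbed animals. Anything that appears early and is then cleared will be scored as never having appeared. Bacteria making the brown pigment pyomelanin set this trap: its precursor can be gone from a dark culture, probably through oxidation, so late analysis suggests the wrong pathway.

Here the oocytes are what passes through, and the ampulla is where I'd be looking too late. Early ovulators would inflate the pilot's blockade rate, and I'd budget too few animals to detect the true effect.

Some stressed mice with flat evening LH and empty ampullae have oocytes further along the oviduct, apparently from early ovulation, so those two negatives can't establish failure. I don't know whether hamsters do this, and the pilot must check before I fix a number.

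I'll ask for both oviducts intact, at an hour when controls have ampullary oocytes. Every oviduct with an empty ampulla will be teased open from end to end, with oocyte count, position and any damage recorded. We'll tabulate surge status separately, and I'll base the calculation on the proportion with two fully searched, empty oviducts.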